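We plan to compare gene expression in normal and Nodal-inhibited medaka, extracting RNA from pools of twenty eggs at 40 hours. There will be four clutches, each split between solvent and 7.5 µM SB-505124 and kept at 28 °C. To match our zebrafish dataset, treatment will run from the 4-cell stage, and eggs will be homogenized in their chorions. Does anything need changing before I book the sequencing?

You are making two species comparable by giving them the same timetable. That works only if both can tolerate the treatment from that point onward. Otherwise, matching procedures produce quite different biological states, and a bulk measurement can conceal the difference.

Your shared timetable starts during cleavage. That gives a Nodal phenotype in zebrafish, but the available evidence, which is limited to one strain, is that medaka disintegrate if SB-505124 arrives before the blastula stage. No one has explained it. Your treated pools could contain mostly the remains of embryos, giving either poor RNA or widespread differences that you would wrongly assign to Nodal regulation, or to evolutionary divergence from zebrafish.

So move the medaka addition to the blastula stage. Let each clutch develop untreated for about 6–8 hours, pick embryos at stages 10–11 by appearance, and only then divide them between solvent and inhibitor, before they gastrulate. Your 7.5 µM is enough with chorions on, and should stay in until harvest. Look at every egg before pooling, and record and exclude any that have broken down. Book the sequencing once you have intact treated embryos showing missing somites, severe nervous system defects and, in many, cyclopia.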